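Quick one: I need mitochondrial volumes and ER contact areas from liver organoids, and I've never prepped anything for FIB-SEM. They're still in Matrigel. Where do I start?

Start with your EM facility, agreeing a protocol and one pilot block. I'd fix the organoids in their Matrigel, since harvesting them alive can alter mitochondria and ER.

1. Fix in 2.5% glutaraldehyde and 2% formaldehyde in 0.1 M cacodylate for an hour at room temperature, then overnight at 4°C.
2. Wash, remove excess Matrigel and cluster the organoids in 2% low-melting agarose so you don't lose them.
3. In a fume hood, with training, stain with 2% osmium plus 1.5% potassium ferrocyanide (one hour), 1% thiocarbohydrazide (20 minutes), 2% osmium (30 minutes), 1% uranyl acetate (overnight, 4°C) and lead aspartate (30 minutes, 60°C). Wash thoroughly between steps.
4. Dehydrate through ethanol and acetone, infiltrate with Durcupan over two days and cure for 48 hours at 60°C. Drain excess resin first so the organoids are easy to find.
5. Check membranes by TEM, then image at 5 nm isotropic voxels, as contact gaps are only about 10 to 30 nm. Allow a few days per 15 µm cube.
6. Segment mitochondria with MitoNet and ER with ilastik, proofread, and measure mitochondrial surface within 30 nm of ER.

Sample several organoids from at least three independent cultures. If the pilot shows swollen organelles, or exact gap widths matter, switch to high-pressure freezing and freeze substitution.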